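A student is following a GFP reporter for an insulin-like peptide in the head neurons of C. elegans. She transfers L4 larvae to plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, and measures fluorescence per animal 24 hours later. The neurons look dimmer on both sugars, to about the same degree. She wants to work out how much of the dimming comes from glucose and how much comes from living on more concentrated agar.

Begin with what each plate does to a worm. Call the mean fluorescence on water W. Dissolved solute raises osmolarity, changing the signal by an amount o. Either mirror form of glucose may contribute a further change g, since the two share their chemical reactivity. D-glucose can also be metabolized or recognized stereospecifically, contributing m. If these effects add, the means on the sugars are:

D = W + o + g + m

L = W + o + g

Subtracting L from D leaves only m. Her similar readings therefore suggest that m is small, but they cannot separate o from g. Calling the dimming osmotic assumes that g is zero, although L-glucose can itself lower a neuronal insulin reporter.

She needs a condition that supplies o alone. Equimolar sorbitol, a nonreducing sugar alcohol, gives S = W + o, provided it imposes a comparable osmotic load. It follows that:

o = S − W, g = L − S, and m = D − L.

The procedure comes from these equations.

1. Prepare all four conditions together, spreading 400 µL of water or 1 M stock per 10 mL plate. Dry for a day, seed, and expose L4 larvae for 24 hours.
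2. Estimate o, g and m, each with a confidence interval.
3. Identify what carries the change. A dominant o indicates osmolarity, a dominant g favors glucose acting independently of metabolism, and a dominant m suggests metabolism or stereospecific recognition.
4. Test both D − S and L − S before claiming a shared glucose effect. A nonsignificant S − W could simply reflect noise.
5. Repeat with killed bacteria, retaining sorbitol, because live food can metabolize it as well as D-glucose. Add an unrelated osmolyte if S is ambiguous.

The algebra supplies no mechanism for g. Nonenzymatic glycation is an untested possibility. Nor is g present for every phenotype, so she must measure it afresh for any other readout.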